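How often is a manipulated cell really an injured one? I've been reading about silencing fly smell neurons with a toxin gene switched on by warmth. The toxin also damages axons, especially at high expression or in young adults, so a change in nerve structure needn't come from silence at all.

Then there's the adult mouse hypothalamus, where removing an inhibitory receptor subunit excites neurons but can kill them weeks later, probably through overexcitation. The resulting obesity might reflect missing tissue. In each case, sustained treatment erodes the system it was supposed to probe.

Now for my own task.

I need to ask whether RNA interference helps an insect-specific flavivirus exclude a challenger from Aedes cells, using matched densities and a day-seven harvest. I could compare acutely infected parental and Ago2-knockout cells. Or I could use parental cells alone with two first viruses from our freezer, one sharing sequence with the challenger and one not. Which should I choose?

The first option leaves susceptible cells under prolonged pressure, so breakdown could impersonate my effect. The virus would be my toxin, and knockouts my young flies. Acute infection can wreck RNAi-deficient cells, probably producing spectacular false exclusion despite equal densities and agreeing challenge-only controls. Without comparable viability, I couldn't even argue that Ago2 is unnecessary.

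I'll take the second option. Where fly workers soften the dose, I can keep the defence intact. If RNAi contributes, shared sequence should add suppression, perhaps four- to tenfold, and that advantage should vanish with an unmatched challenger. I'll look for 21-nucleotide RNAs from both strands of the shared region, and check by microscopy and MTT that each first virus alone leaves the cells similarly healthy through day seven.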